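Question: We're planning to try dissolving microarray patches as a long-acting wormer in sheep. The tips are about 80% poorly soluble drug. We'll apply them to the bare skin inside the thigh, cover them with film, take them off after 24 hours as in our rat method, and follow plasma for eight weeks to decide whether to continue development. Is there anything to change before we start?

Best answer: Everyone will mention wool, but your site is bare. I'd look instead at the cutoff you've imported from another animal. An interval that is ample for quick cases can put sluggish ones in the "doesn't work" pile. Veterinary labs know this from typing Campylobacter, where slow sulfide producers pass for non-producers unless the three-day test is read again at five.

If sheep skin softens the tips more slowly than rat skin does, they'll come away with the backing, and you may drop a product that only needed longer.

I don't know that sheep are slow, but living minipigs can take days to dissolve such tips, leaving hardly any depot after a day's wear. So settle the wear time in live sheep, because excised skin can be misleadingly quick. Try 24, 48 and 72 hours with your final dressing. Surviving tips and high residual drug call for testing longer wear, with imaging if possible to exclude shallow insertion. Use the shortest period the sheep tolerate that leaves no tips, a steady residue and lasting plasma drug.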